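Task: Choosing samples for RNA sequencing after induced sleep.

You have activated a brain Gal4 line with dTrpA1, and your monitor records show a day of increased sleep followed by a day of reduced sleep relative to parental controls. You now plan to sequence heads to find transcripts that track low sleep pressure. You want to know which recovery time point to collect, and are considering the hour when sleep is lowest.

Possible problem: The trough may not represent low sleep pressure. Ventral nerve cord cells in the driver can cause a later decrease while brain cells induce the sleep. Sequencing would then attach the wrong meaning to every hit, even though you collect only heads.

Check: Before collecting, repeat the behaviour with and without tsh-Gal80, including matched parental controls and retaining your sex and lighting. Verify with identically imaged GFP that cord signal is lost and the target is retained. Targets expressing tsh cannot be tested this way. Calculate the experimental change from baseline minus the control change, separately for activation and recovery, and test whether Gal80 alters each.

Action: If induction is comparable but the trough disappears, do not label those samples as low pressure. If induction weakens, the result is unresolved. If both phases vanish, neither can be assigned to the target alone. If both persist, choose the time point from the Gal80 flies and sequence that genotype, treating homeostasis as provisional. Evidence for this problem is limited, so check each driver individually.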